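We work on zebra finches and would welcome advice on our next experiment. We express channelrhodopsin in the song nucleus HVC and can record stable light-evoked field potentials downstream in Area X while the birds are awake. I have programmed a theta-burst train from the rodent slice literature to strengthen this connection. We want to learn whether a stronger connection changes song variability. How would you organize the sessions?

First find out whether that train changes the response in your awake birds. Without that check, unchanged song could simply mean an unchanged connection.

Slice recipes work in certain awake preparations and are inert in others. In the mouse orbitofrontal projection to dorsomedial striatum, theta-burst and 5 Hz seem ineffective, whereas minutes at 60 Hz strongly depress responses. The findings are few and inconsistent across labs, so they cannot settle what finches will do.

Assign birds to theta-burst, a low-frequency train, a sustained fast train, or time-matched test pulses only. Use evoked spiking to confirm that your opsin follows each rate. Deliver test pulses at 0.2 Hz for 30 minutes before and after induction, and log singing and movement.

Scale peak-to-peak responses to each electrode's baseline mean, then average within birds. Subtract the control birds' change from each treatment's change and attach a confidence interval. If everything stays flat, establish that the response can be altered at all. Start the song experiment once a protocol has a verified effect, and interpret it by the direction you measured.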